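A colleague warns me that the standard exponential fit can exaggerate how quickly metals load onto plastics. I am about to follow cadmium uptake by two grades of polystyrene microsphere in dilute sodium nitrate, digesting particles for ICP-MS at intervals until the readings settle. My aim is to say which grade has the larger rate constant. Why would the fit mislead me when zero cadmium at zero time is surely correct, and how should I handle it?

Cadmium uptake by polystyrene commonly begins with a fast rise and continues with a much slower climb. The fast part probably reflects diffusion layers developing inside the polymer, although rapid but not instantaneous surface binding could produce the same shape.

Whichever it is, the fitting problem is the same. Your zero is real, but q = qe[1 − exp(−kt)] has only one constant with which to get from that zero through the early points and on to the plateau, qe. It compromises between two timescales. The resulting k is often about double the fitted slow-phase value and sometimes ten times it, and the excess may differ between your grades.

Begin by making sure each curve nears its plateau, since models can otherwise disagree by orders of magnitude. Work where sorption is linear, with at most 10% of the dissolved cadmium removed. Record the standard k for reference.

Next, remove (0,0) from the data and fit q = qe − (qe − q0)exp(−kt) with the intercept q0 adjustable. Freeing the intercept while retaining the origin leaves most of a large discrepancy in place. An appreciable q0 and a fall in k point to blending. This repair is partial, typically ending within a factor of two of the fuller model.

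Then fit that fuller model, even if q0 was tiny, because a small intercept does not exclude blending. Starting at q(0) = 0, integrate

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)],

where r0 is the starting rate and τ the transient's relaxation time. It should follow the points more closely, but with two added parameters that does not establish the mechanism or the true k.

Finally, inspect residuals at both ends, vary the starting guesses, and quote a range if the models are indistinguishable. Retain the standard fit if neither refit moves k much or fits clearly better. Otherwise describe the two phases separately, and name a faster grade only when it leads in both refits.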